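The β-galactosidase stain is meant to reveal senescent cells, which have durably stopped dividing. After treatment with bafilomycin, such cells can stay enlarged and keep their arrest markers yet barely stain, probably because the drug has disrupted the enzyme that makes the colour.

Walking tests are meant to reveal how much spinal tissue survives injury. Mice without alpha-synuclein can score poorly despite better fibre survival, probably because the remaining circuits are short of dopamine.

In either case, a change in delivering the signal masquerades as a change at its source.

**Worked case**

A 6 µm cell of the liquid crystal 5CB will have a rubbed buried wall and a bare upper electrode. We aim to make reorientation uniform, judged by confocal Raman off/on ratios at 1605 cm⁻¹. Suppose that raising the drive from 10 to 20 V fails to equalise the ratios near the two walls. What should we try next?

The drive influences signal delivery here as well, with the focus standing in for the enzyme or the dopamine. Switching changes the refractive index, so collection varies with both depth and voltage. Greater loss at one wall inflates its ratio. A mostly optical gap could thus prompt needless surface treatments, however plausible unequal anchoring seems.

Normalise before changing the cell. At each wall and voltage, measure the 1605 cm⁻¹ intensity, S, together with the polarisation-insensitive 625 cm⁻¹ intensity, N. Divide the raw off/on ratio by the optical factor N_off/N_on. Modify the surfaces only if these corrected ratios differ by more than their propagated noise.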